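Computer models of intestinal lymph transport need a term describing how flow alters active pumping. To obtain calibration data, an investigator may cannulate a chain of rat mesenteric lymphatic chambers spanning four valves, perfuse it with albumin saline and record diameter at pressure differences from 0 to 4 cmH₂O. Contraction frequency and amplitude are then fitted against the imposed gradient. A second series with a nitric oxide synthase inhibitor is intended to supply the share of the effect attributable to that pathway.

Such a fit will usually be nearly flat, understating the tissue's sensitivity. Healthy long chains rarely show inhibition over this range, apparently because resistance restricts shear, although that explanation remains inferred. Calibrate native behaviour with two-valve segments, most of which respond, and verify this on the apparatus used.

Where the whole chain is essential, 1 mM intraluminal L-arginine usually elicits inhibition, but the fitted values then describe enhanced signalling. Estimate the nitric oxide contribution from other, unsupplemented two-valve segments before and after 100 µM L-NAME, because added arginine frequently overcomes that dose.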